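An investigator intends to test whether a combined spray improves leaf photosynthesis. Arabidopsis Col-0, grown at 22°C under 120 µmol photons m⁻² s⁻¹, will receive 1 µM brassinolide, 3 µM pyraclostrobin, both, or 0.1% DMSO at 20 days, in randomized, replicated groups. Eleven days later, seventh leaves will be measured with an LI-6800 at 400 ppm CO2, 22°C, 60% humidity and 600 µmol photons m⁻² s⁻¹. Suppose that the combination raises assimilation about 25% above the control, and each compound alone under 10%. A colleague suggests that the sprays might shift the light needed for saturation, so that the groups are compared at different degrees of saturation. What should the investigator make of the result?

Measuring assimilation at one irradiance as an index of capacity assumes that the leaves are near their light plateau. Sun-grown crop leaves often need well over 1,000 µmol photons m⁻² s⁻¹, so 600 would be a questionable choice for them. Arabidopsis raised at 120 has thin, low-capacity leaves that typically approach saturation at roughly 400 to 600, making this setting reasonable.

The colleague's mechanism is possible, but would have to be large and act in the right direction. To explain the whole gain with unchanged capacity, controls would need to sit at no more than 80% of their plateau while the combination brought leaves almost fully onto it. That is unlikely at five times the growth irradiance. Moreover, leaves with greater capacity usually need more light to saturate, so any shortfall would tend to understate their advantage. In either case, a difference measured at identical irradiance remains a real difference at that irradiance.

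Chamber measurements also assume a known leaf area, which broad crop leaves supply by filling the aperture. Arabidopsis leaves may not, and brassinolide can alter expansion. Using the default area for incompletely filled chambers could turn larger leaves into apparently faster ones. However, this would require about a quarter more enclosed tissue to go uncorrected, and a seventh leaf at 31 days can usually be handled with a small aperture or the routine entry of its measured area. Nothing described suggests such an error.

The investigator should take the result as evidence that the combined spray raises net assimilation per unit leaf area by about 25% under these near-saturating conditions, more than either compound alone. A light-response curve would refine the explanation but is not needed for that conclusion. Synergy requires a separate interaction test, since two effects approaching 10% could together come close to 25%, and any benefit at the growth irradiance remains unmeasured.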